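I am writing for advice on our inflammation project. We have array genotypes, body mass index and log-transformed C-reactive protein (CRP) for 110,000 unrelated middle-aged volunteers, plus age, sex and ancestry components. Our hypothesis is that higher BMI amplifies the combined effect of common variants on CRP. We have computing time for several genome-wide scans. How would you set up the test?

Most people would build an interaction score and multiply it by measured BMI. However, BMI is heritable, and inflammation could modify its genetic effects. That would put CRP inside your product, which would then predict CRP by construction. This bias survives replication and robust standard errors, so use BMI's polygenic score in the product.

1. Standardize both traits and divide the volunteers 80:20.
2. In the larger group, fit CRP ~ G + BMI + G×BMI and BMI ~ G for each variant, with covariates.
3. In the smaller group, calculate standardized additive CRP, interaction and BMI scores. Verify that S_BMI predicts BMI.
4. Test the product in **CRP ~ S_add + measured BMI + S_int + S_int×S_BMI + covariates**.
5. Reverse the traits' roles, rerun both scans and the test, and use a threshold of 0.025 for each direction.

A lone significant direction indicates asymmetry if the other test had adequate power, but it does not identify a causal effect. Expect reduced power, since S_BMI captures only part of BMI. The method has mainly been checked by simulation, so try simulated null and one-way interactions on your genotypes first.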